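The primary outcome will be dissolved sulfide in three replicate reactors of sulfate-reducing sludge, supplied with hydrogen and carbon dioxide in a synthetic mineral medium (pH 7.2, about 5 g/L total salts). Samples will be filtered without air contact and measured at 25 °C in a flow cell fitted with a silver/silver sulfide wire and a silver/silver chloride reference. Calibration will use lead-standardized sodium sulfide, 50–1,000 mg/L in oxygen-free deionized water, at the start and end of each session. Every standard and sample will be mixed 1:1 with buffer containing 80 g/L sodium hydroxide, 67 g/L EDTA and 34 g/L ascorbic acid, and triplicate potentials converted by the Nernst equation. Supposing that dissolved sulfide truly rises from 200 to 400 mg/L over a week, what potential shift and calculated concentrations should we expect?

Your wire responds to free sulfide ion activity, so the main question is whether a given concentration produces the same activity in medium as in your water standards. After mixing, the medium contributes about 2.5 g/L of salts, roughly 0.05 M in ionic strength, while the buffer contributes on the order of 1 M to both samples and standards. That small difference should shift activity and junction potentials by roughly a millivolt at most. One millivolt is about 8% in concentration, far short of a doubling, and a steady offset would cancel from the ratio. Chloride and phosphate will not compete at the wire, because silver sulfide is vastly less soluble than their silver salts.

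I also considered whether bicarbonate and dissolved carbon dioxide could consume enough hydroxide to change sulfide speciation. Even after neutralizing the EDTA and ascorbic acid, roughly 0.6 to 0.7 M hydroxide remains. The medium would consume perhaps a few hundredths molar, again worth around a millivolt and similar across the week.

Loss before measurement is possible in principle, since a substantial fraction of the sulfide at pH 7.2 is volatile H2S. However, closed filtration limits escape, the alkali then traps it, and ascorbate protects against oxidation. Your standardized stock and bracketing calibrations cover stock decay and electrode drift.

You should therefore expect the potential to become about 8.9 mV more negative, from a slope of −29.6 mV per decade at 25 °C multiplied by log10(2), or 0.301. The calculated concentrations should be close to 200 and 400 mg/L, within ordinary electrode error of several percent. Because standards and samples receive the same 1:1 dilution, no further factor of two is needed when you calibrate against the undiluted standard concentrations. The plan is sound as it stands.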